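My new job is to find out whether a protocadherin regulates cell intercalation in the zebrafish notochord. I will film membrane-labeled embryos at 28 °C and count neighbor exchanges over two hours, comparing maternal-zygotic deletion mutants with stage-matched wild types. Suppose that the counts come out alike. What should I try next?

Everyone will suggest maternal protein, but these mothers have none to supply. What strikes me is that neither kind of embryo ever puts a cell beside one of another genotype. If movement depends on which of two attachments is stronger, reducing both may change little.

Matching counts could thus make me abandon a protocadherin that helps decide between old and new contacts. Some fly retinal adhesion proteins hide like this, probably because uniform loss preserves the balance. I can only suspect it in fish.

Before calling the protein dispensable, I'll make mosaics by transplanting a few labeled mutant cells into wild-type hosts, with wild-type grafts as controls. For each exchange, I'll note whether mutant cells are separating, meeting or bordering the group, and whether one or both partners are mutant. Each class gets its own failure rate, compared with unmixed host groups and full mutants. Failures concentrated in mixed groups would point to sensitivity to differences between neighbors.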